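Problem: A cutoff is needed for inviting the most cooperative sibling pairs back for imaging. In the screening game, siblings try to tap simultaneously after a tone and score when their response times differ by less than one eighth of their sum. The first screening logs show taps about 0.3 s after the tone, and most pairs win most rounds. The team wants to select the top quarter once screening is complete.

Repair the screening game before choosing a cutoff. Taps at 0.3 s look like simple reactions, which are similar enough to win most rounds even when siblings ignore each other. Your top quarter could just be those with matching reflexes.

1. Express each response time, RT, in seconds from the tone. Below 1.6 s, calculate A = (exp(RT) − 1)/2.5. Otherwise, use A = RT.
2. Give a point when |RT1 − RT2| < (A1 + A2)/8. Leave the gap untransformed, or the penalty cancels.
3. Tell siblings to plan their timing and that fast responses make the game harder. Keep the equation and breakpoint private.
4. Allow 5 s for planning and 6 s for responding, and penalize premature or missing taps.
5. Screen again, because rescoring old logs cannot change how people played.

The margin at 0.3 s drops from 75 to 35 ms, which weakens the shortcut without removing it. Labs report mixed results, so first confirm that pilot pairs told to race score below those told to coordinate. When ranking siblings, examine raw gaps too, because merely waiting widens the margin.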